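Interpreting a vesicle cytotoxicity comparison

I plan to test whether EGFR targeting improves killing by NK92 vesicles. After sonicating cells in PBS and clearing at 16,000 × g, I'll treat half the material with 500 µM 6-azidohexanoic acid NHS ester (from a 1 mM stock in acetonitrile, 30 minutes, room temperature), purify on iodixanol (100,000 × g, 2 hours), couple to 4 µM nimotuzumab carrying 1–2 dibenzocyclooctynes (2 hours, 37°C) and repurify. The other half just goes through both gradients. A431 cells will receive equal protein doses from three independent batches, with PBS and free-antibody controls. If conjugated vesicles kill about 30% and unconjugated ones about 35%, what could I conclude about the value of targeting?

The comparison isolates targeting only if the two preparations are otherwise alike, so the labelling conditions need working through. Reaching 500 µM ester from a 1 mM stock means that the stock supplies half the reaction volume. The conjugated arm therefore spends 30 minutes in about 50% acetonitrile, which the comparison arm never encounters.

That is far beyond the few percent that membranes usually tolerate. It is likely to permeabilize or reorganize the bilayers, release soluble cargo such as granzymes, and denature some proteins, potentially including perforin and surface death ligands. The gradients may recover membranous material, but they will separate it from escaped cargo. Equal protein dosing cannot restore activity per microgram, and all three batches would share the damage.

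The attachment chemistry could itself alter the vesicles, but copper-free coupling at 4 µM antibody is mild, and one or two cyclooctynes per antibody allow only limited crosslinking. Rupture from that step is unlikely. Acylation of surface lysines and the unmatched two hours at 37°C could cost some activity, though probably much less than the solvent.

Killing of 30% versus 35% would therefore show only that this conjugation procedure produced no evident improvement. It would not establish that EGFR targeting lacks value, because better delivery of badly weakened vesicles could give the same result, and neither PBS nor free antibody controls for that. The experiment should use a concentrated stock, such as 50–100 mM ester in anhydrous DMSO, giving 0.5–1% solvent. The material should be split after azide labelling and coupled to nimotuzumab, an isotype antibody or nothing, with identical incubations and gradients, while an unlabelled portion reveals the cost of labelling. Once particle size and granzyme retention are shown to be comparable, a dose-response advantage over the isotype conjugate that is lost on EGFR blockade would demonstrate a targeting benefit.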